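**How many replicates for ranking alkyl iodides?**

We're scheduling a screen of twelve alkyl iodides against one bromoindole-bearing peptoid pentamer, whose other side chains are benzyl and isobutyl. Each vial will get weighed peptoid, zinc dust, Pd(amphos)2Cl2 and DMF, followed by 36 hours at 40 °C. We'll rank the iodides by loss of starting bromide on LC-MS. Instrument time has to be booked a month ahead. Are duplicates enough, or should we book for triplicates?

**Best answer:** Every vial shares one heavily nonpolar substrate, and the design assumes that it will dissolve. If a common reactant is available only as fast as it leaves the solid, a screen may measure that bottleneck more than the differences between its partners. Replication can't remove an error that all the replicates have.

Your peptoid could be that bottleneck, making good iodides look as mediocre as bad ones. Worse, hydrophobic bromotryptophan peptides that dissolve poorly in DMF both stall and lose bromine, probably because of that poor solubility. Your readout would score the bromine loss as success. Peptoids often dissolve better than peptides, so I suspect this without knowing it.

Settle the solvent before you book. With the peptides, DMSO is tolerated, and DMF containing 25–40% DMSO by volume gives the best results, better than pure DMSO. Check whether your peptoid dissolves at screening concentration in DMF and in 3:2 DMF/DMSO. If DMF leaves solid, try one iodide in duplicate in each, measuring product, bromide and debrominated compound separately. If dissolution is the obstacle, the mixture should raise product and reduce debromination. Then run the screen in the better solvent, rank by product formed, and let the scatter between those pilot duplicates decide whether you need a third vial.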